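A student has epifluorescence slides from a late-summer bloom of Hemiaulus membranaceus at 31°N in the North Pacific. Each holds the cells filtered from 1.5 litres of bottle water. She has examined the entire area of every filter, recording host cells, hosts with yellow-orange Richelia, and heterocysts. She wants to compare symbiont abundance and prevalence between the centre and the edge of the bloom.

Question 1. When can a filter count overlook nearly all the Richelia in a host population, and does that apply here?

Answer. It can happen in H. hauckii blooms at these latitudes, where the symbiont may emit only red light and be hidden on the membrane. Those hosts need to be examined alive and lightly crushed on glass. Her species is H. membranaceus, whose symbionts remain visibly orange on filters, so the ordinary count is appropriate.

Question 2. How should she calculate her two quantities?

Answer. Abundance in heterocysts per litre is the whole-filter heterocyst count divided by 1.5. Prevalence is the number of hosts containing Richelia divided by the number of readable hosts. Her existing records supply everything required.

Question 3. How should she interpret a lower count at the edge?

Answer. If the difference exceeds the uncertainty estimated from replicate samples, she should accept it as a real decline. Comparing host density, prevalence and heterocysts per occupied host will then show which of them accounts for it.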